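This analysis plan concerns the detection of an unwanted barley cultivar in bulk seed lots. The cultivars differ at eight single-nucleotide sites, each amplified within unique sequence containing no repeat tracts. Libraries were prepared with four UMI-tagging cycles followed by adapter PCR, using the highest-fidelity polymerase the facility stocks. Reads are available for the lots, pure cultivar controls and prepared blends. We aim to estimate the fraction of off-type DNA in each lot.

An error introduced while a molecule is being tagged can be inherited by its entire UMI family, so consensus cannot be relied on to remove it. For microsatellite markers, this makes slippage by the tagging enzyme a central concern. Polymerases with similar proofreading and binding features may be about twofold apart in stutter, and only a direct comparison reveals which is better.

Our markers are single-base differences outside repeats. The relevant polymerase error is misincorporation, which the choice of a high-fidelity enzyme already addresses. We will therefore analyse the existing libraries in the standard way, without an enzyme comparison.

1. We will align reads and group them by marker and UMI.
2. We will call a consensus for families containing at least three reads.
3. At each marker, we will divide off-type families by all retained families.
4. We will establish background from the pure controls and confirm recovery with the blends.
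5. We will report each lot's estimate with its uncertainty, marking values indistinguishable from background as not detected.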